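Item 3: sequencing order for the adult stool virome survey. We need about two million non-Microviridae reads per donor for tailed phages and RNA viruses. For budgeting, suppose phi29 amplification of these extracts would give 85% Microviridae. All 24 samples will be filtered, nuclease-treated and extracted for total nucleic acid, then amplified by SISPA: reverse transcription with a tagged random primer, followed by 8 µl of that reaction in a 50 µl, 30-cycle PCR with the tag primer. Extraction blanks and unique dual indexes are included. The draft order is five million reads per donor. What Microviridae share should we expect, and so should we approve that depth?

Two million useful reads out of five million requires a Microviridae share of at most 60%, before any other losses. At 85%, only 750,000 would remain. The order therefore depends on SISPA treating these extracts substantially differently from phi29.

Filtration and nuclease treatment remove cells and free nucleic acid, but Microviridae are small and encapsidated, so they survive both. Total nucleic acid extraction then delivers their single-stranded DNA alongside viral RNA and the double-stranded DNA of tailed phages. Omitting phi29 removes rolling-circle amplification, and with it the particular advantage of being a small circle.

Reverse transcriptase, however, also copies DNA. A Microviridae genome is already open to the tagged random primer and can acquire a tagged complementary strand just as RNA does. Tailed phage DNA remains largely duplex under the mild heating usual before reverse transcription, so it mostly misses this step. The protocol thus has its own preference for single-stranded templates.

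Exponential amplification needs a tag at both ends, and no separate second-strand reaction is listed. The 8 µl transfer carries unused tagged random primer into the PCR, where it can supply the second tag. It can also prime the now denatured tailed phage DNA, so those genomes will not be absent. But they need two inefficient random priming events at PCR temperatures, whereas the Microviridae copies need at most one. Thirty cycles will tend to propagate that head start. RNA viruses share the advantage, but cannot be counted on to dilute Microviridae in every adult donor.

Blanks and dual indexes address contamination and misassigned reads, and do nothing about this bias. Its exact size cannot be calculated from the phi29 figure, and results with SISPA differ between labs, but Microviridae could well remain dominant, and 85% is a more defensible planning value than 60%. That implies about 13.3 million reads per donor.

Five million should not be approved. Budget about fifteen million, and sequence the 24 finished libraries shallowly first. Then order for each donor two million divided by its measured usable non-Microviridae fraction, keeping five million only where that fraction exceeds 40%.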